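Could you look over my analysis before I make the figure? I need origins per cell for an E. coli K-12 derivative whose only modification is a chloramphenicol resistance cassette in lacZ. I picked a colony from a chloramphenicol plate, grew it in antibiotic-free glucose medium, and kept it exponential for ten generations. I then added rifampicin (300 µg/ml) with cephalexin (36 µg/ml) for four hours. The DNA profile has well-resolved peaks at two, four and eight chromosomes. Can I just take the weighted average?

The detail that matters is that you stopped initiation with rifampicin. Chloramphenicol only selected your colony, so yes, take the weighted average.

Trouble arises when chloramphenicol is used for the arrest itself. It allows origins to fire for longer, despite promptly halting translation, and can inflate the count by something like a quarter without spoiling the peaks. Such counts are upper bounds. The evidence differs from lab to lab, so if you ever switch drugs, compare them side by side on one culture, with cephalexin in both portions.

For your present data, I would do the following.

1. Gate on single cells and find the fraction, f, in each peak.
2. Calculate 2f(2) + 4f(4) + 8f(8).
3. If these growth conditions are new to you, confirm that a later sample gives the same profile.
4. Plot the result as origins per cell, and give the drugs and incubation time in the legend.

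Your cassette gives no reason to expect the excess DnaA activity that can undermine rifampicin, and there is nothing to subtract from your mean.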